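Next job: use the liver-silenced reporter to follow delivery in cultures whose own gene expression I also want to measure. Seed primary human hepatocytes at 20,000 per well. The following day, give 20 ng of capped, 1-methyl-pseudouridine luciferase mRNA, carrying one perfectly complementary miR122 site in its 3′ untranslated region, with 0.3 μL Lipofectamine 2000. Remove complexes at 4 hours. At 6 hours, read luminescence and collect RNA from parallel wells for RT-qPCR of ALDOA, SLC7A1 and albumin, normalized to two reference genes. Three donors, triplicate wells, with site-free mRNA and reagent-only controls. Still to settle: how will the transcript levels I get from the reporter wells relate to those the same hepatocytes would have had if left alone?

The main question is whether your reporter could divert enough miR122 to release ALDOA and SLC7A1. Twenty nanograms of a roughly 2 kb mRNA is about a million copies per cell, against roughly 100,000 copies of miR122. However, probably only a few percent at most reaches the cytosol, giving thousands to tens of thousands of sites. Each perfect site is sliced and released, so Argonaute is reused. Extensive pairing can promote microRNA decay, but you would need to lose much of the pool, early enough for these transcripts to accumulate by 6 hours. That is unlikely with one cleavable site and a short pulse.

Transfection could also cause stress or innate signalling. With clean, modified mRNA at this dose, that should have little effect on these three genes, particularly the long-lived albumin transcript. Your site-free and reagent-only wells will help reveal it, and a few untouched wells would confirm the baseline directly.

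Expect ALDOA, SLC7A1 and albumin in the reporter wells to be essentially what the same hepatocytes would show if left alone for the same time in culture, within ordinary qPCR scatter of roughly 20 to 30 percent. Luminescence should be well below the site-free control, while miR122 continues to repress its natural targets.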